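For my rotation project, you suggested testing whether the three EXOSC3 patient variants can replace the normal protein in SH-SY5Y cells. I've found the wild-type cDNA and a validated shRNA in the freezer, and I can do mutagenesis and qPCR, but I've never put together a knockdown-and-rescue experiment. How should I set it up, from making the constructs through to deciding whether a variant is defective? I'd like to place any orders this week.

Make stable lines expressing shRNA-resistant EXOSC3, then knock down the endogenous gene, since losing this essential protein first selects for escapers.

Check where the shRNA binds. If it targets a UTR absent from your cDNA, you're set. Otherwise, introduce four to six silent changes into its target site. Make the three variants from that resistant template and sequence each plasmid. Use a lentiviral vector with a modest promoter and a different marker from the hairpin's, such as blasticidin alongside puromycin.

Transduce at an MOI around 0.3, select pools, then add the shRNA. Compare scrambled plus empty vector against knockdown plus empty vector, wild type or each variant. Harvest after about five to seven days, in three independent experiments. An inducible hairpin is better if cells die too quickly.

Pilot wild type first, aiming for at least 70% knockdown and near-endogenous rescue expression, because overexpression can hide mild defects. Measure growth and exosome substrates, such as PROMPTs, by qPCR on DNase-treated, random-primed RNA. EXOSC3 alone will probably rescue, but unassembled subunits can aggregate or be degraded. If it fails and little is soluble on a blot, test co-expressing its exosome neighbours, EXOSC5 and EXOSC9, before blaming off-target effects.

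Call a variant defective if it consistently rescues less than wild type at similar transgene mRNA levels. Low protein suggests instability, while normal protein suggests impaired function or assembly. Full rescue doesn't prove a variant is benign.

This week, order mutagenesis primers, qPCR primers for substrates and the endogenous UTR, an EXOSC3 antibody, vectors, packaging plasmids and antibiotics. Confirm lentiviral approval, and run kill curves while cloning.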